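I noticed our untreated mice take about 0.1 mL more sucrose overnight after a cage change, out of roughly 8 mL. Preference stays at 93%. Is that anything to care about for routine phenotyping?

No, that's nothing to worry about. An extra 0.1 mL on 8 mL is just over 1%, which is well within ordinary night-to-night variation and about the size of a couple of drips from the spout. Preference is your main readout, and a steady 93% says the mice are behaving as they should.

The extra could come from jostling the bottles during the change, or from the mice being a little more active in fresh bedding. Even if it is perfectly consistent, it is too small to affect a routine phenotyping conclusion, so I wouldn't correct for it, repeat any sessions or spend animals finding the cause.

Carry on with your protocol, keeping cage changes on the same schedule for all the groups you compare and noting the dates. If it's easy to arrange, leave a day or two between a change and a test, mainly because a mutant or stressed line may react more than your untreated mice do. Putting the bottles on after the cage is back in the rack also cuts down on drips.

I'd only revisit this if preference began falling after cage changes, or if intake shifted by something nearer a millilitre, particularly in just one group. In that case, start with a pair of bottles on an empty cage to see how much is spillage.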